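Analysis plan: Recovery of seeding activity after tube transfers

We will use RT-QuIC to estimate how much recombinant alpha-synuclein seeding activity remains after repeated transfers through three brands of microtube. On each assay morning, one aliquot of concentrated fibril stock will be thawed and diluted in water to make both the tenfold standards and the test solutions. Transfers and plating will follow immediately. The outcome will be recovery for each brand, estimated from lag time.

A shared calibration requires standards and test solutions to be comparable apart from the transfers. This can fail when only some working dilutions have been frozen. In at least one RT-QuIC assay, thawed water dilutions of these fibrils reach threshold early and therefore read too high against a fresh curve. It can also fail when diluents differ, as with spinal fluid and water.

Here the only frozen material is the concentrated stock, and everything on a plate descends from the same aliquot of it. All dilutions are in water and none is ever frozen. No freezing comparison or separate curve is therefore needed.

Standards, test solutions and unseeded controls will run in triplicate, with one fluorescence threshold. We will fit lag against log concentration over the range where the standards respond consistently, and interpolate only within that range. Recovery will be the estimate for each transferred solution divided by that for its untransferred counterpart. All three brands will be read from that day's single standard curve.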